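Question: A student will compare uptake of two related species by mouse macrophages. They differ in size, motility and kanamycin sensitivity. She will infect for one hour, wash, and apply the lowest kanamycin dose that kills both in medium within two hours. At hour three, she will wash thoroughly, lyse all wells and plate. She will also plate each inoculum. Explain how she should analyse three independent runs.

Model answer: Organisms of unequal sensitivity share one drug treatment, so we must ask whether it reaches those being counted. Given prolonged contact, host cells can accumulate substances from their medium. This is probably why seven further hours in maintenance kanamycin can make a sensitive species seem to survive poorly, and why survival assays should continue drug-free with supernatant checks.

Her experiment has no such interval. It ends directly after the short, calibrated kill, which is the accepted point for measuring uptake, so the ordinary analysis applies.

For each species and run, she should average the replicate wells and calculate percentage uptake as 100 × lysate CFU / inoculum CFU. She should then compare log-transformed percentages, paired by run, and report the ratio between species with its confidence interval.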